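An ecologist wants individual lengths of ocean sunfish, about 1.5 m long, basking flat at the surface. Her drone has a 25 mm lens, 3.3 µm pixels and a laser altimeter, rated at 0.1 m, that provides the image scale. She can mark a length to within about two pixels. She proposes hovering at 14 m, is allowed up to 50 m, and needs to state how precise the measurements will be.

What would a quick error estimate get wrong?

Dividing the rating by the height promises 0.7%. Yet tilt and false readings from the sea can push effective height error to around 0.35 m, making lengths uncertain by 2.5%. Marking contributes only a tenth as much, so the close view buys little.

Which height should she choose?

She should balance the two errors using H = √(Lfs/(kp)). With length L = 1.5 m, focal length f = 0.025 m, height error s = 0.35 m, marking error k = 2 and pixel pitch p = 0.0000033 m, this gives about 45 m. Scatter should fall by roughly half, while mean accuracy changes little.

How can she verify that choice?

The assumed s comes from scant dolphin evidence, so she should estimate her own. She photographs a measured float during separate hovers at several heights, correcting for lens distortion, tilt and laser spikes. She fits the relative standard deviations to CV² = (s/H)² + (kpH/(fL))² + c², where c is height-independent variation. She then recalculates H and checks bias, spread and landmark visibility on new flights.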